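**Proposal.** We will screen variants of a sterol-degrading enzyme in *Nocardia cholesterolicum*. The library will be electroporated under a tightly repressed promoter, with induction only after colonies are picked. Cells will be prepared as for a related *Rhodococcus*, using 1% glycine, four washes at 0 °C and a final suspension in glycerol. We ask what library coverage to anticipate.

**Review.** Toxic variants might seem the main threat to coverage, but the genes stay off until after picking.

My concern is the transfer of a preparation between species. Shared ancestry doesn't ensure that cells remain dispersed through the same steps, and aggregates probably take up DNA poorly because their interiors are shielded.

In this host, washing at 0 °C can produce heavy clumping and scarcely any transformants. Expect coverage to fall short, so that useful variants could be missed simply because they never entered a cell.

Room-temperature washing tends to lessen clumping and raise yields substantially, although the evidence is thin and yields remain modest. Please specify three water washes and one in 10% glycerol at room temperature, with dispersion checked at each and ice reserved for the final suspension. Then measure transformants per pulse with cells prepared that way, and size the library to that figure.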